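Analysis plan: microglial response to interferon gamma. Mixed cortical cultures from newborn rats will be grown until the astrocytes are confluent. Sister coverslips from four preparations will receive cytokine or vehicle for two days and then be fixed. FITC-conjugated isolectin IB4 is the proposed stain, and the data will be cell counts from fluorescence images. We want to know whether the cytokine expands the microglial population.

The cytokine may change microglial shape, and shape governs which cells IB4 reveals. In fixed cultures of this type, round microglia stain brightly and ramified ones are missed. The lectin therefore undercounts, and an increase could reflect either multiplication or rounding.

The primary outcome will instead be Iba1-positive cells per field, regardless of shape. Coverslips will be incubated with anti-Iba1 at 1:800 overnight at 4°C, then with a Cy5 secondary for one hour, and co-stained with FITC-IB4. Sister cultures will be stained together and imaged at fixed settings in at least ten random fields each.

The secondary outcome will be round, IB4-bright cells, counted on coded images with constant intensity and size limits. This omits intermediate forms, so any activation claim will be supported by IL-6 staining.

In both arms, the lectin will be scored before Iba1 is revealed, and the missed cells will be recorded. We will conclude that the population has expanded only if Iba1 totals exceed those of the vehicle-treated sisters.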